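## Stock solvent and apparent inactivity

Some self-associating amphiphiles give modest chloride efflux from vesicles when added from 5 mM DMSO stocks, but reportedly give no significant transport from 5 mM stocks in plain water. This concerns leucine- and phenylalanine-based urea-carboxylate salts in POPC vesicles, with chloride/nitrate exchange followed by a chloride electrode. Screening only from plain water and calling the negatives inactive could therefore discard real transporters.

## Where mostly aqueous stocks work

DMSO stocks are not always needed. In a POPC pH-gradient assay, the phenylalanine compounds have similar potency from 95:5 water/ethanol and from DMSO, while the leucine compounds give no measurable EC50 from either. In planar bilayers, both types produce currents when added from 1:50 DMSO/buffer stocks.

Why the plain-water and water/ethanol outcomes differ is unknown, since both solvent and assay change between them.

## Dosing from DMSO

By default, use a 5 mM DMSO stock in place of a plain-water one, starting at 10 mol% relative to lipid. Expect modest activity from these salts in the electrode assay, where 50% efflux at 270 seconds takes more than 15 mol%. DMSO does not guarantee activity: a glycine analogue is inactive from it at 10 mol% in that assay.

A workable way to build a dose-response curve is to keep the stock at 5 mM and increase the volume added. DMSO then rises with the dose, so include matched solvent blanks.

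## Comparing solvents in your assay

Results on stock solvent differ between labs, so check with your own amphiphiles and lipids. Using one vesicle batch, run one compound in triplicate from 5 mM stocks in DMSO, plain water and 95:5 water/ethanol, at a dose giving a clear signal from DMSO. Inspect each stock for undissolved material and subtract matched solvent blanks.

If an aqueous stock matches or beats DMSO, you can use it. If both are weaker, keep screening from DMSO.

Either way, report the stock solvent and concentration, and retest aqueous negatives from DMSO before calling them inactive.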